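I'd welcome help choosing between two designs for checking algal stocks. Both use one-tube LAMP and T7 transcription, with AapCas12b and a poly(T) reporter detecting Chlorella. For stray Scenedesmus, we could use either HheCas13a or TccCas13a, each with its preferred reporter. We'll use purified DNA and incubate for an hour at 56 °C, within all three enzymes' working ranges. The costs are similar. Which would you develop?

Heat tolerance is normally the first question, but your temperature suits all the candidates.

The choice also determines which substrate you leave beside another active enzyme for an hour. Components that perform well separately can mislead together, because any overlap in what they digest lets one write into the other's channel. Your Chlorella stocks will activate AapCas12b in nearly every test. If it can digest the Scenedesmus reporter, pure cultures may look invaded and be thrown away.

Which reporters are vulnerable has to be learned by experiment. Activated AapCas12b can cut the mixed-base RNA that TccCas13a prefers, but it spares the poly(U) preferred by HheCas13a. That makes your first design the safer one for specificity. Results vary among labs, however: TccCas13a has worked beside AapCas12b without reported interference, and HheCas13a sometimes gives no usable single-tube signal.

So begin by giving each complete mixture abundant synthetic Chlorella target alone, and compare its RNA channel with a no-target reaction. If the mixed-base channel remains flat, TccCas13a is acceptable too. If it lights, use TccCas13a only as an internal control, and develop HheCas13a.

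Start with 80 nM of each enzyme–guide complex, 4 µM poly(T) and 1 µM poly(U). Screen the Scenedesmus primers and guides for a clear one-pot signal before committing, and separately validate that you can detect a trace of Scenedesmus against a large excess of Chlorella.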